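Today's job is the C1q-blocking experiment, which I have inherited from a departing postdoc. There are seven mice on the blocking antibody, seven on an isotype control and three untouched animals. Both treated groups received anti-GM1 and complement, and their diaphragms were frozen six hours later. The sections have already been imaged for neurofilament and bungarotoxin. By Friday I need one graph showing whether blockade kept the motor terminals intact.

Neurofilament can shatter this early and go on staining, so measuring its presence could pass damaged terminals as healthy. The evidence is slim, so I'll first look for this in injured versus untouched tissue. Then, blinded, I'll take at least 100 endplates per mouse from the bungarotoxin channel and sort their terminals into continuously branched, fragmented or absent. My graph will show 100 × continuously branched / total for each mouse. A terminal in pieces goes down as injured, no matter how brightly it shines.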